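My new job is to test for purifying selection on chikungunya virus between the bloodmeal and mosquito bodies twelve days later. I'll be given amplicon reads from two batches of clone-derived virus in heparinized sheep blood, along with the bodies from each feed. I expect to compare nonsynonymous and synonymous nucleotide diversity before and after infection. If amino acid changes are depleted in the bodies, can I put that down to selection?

I should profile all twelve substitution types in both meals and the bodies before testing for selection. In exactly this system, a meal can carry excess rare G>U calls that make its nucleotide diversity three or four times higher, while day-12 bodies show no such excess. Most G>U changes in coding sequence alter the protein, so their absence could look just like purging, although they were likely introduced during sample processing.

I'll level the read depth, call variants without dropping any type, and plot the twelve frequencies for samples sequenced together. An enzymatic library prep won't excuse me from this. If G>U is equally low all round, both meals stay as they are.

If one meal spikes, my best guess at a repair is to use the other, assuming a shared stock, or the stock itself if it passes. My last resort is to try cutting G>U calls in the affected frequency range from meals and bodies, which costs real variants too. In that event I'll show both results and report purifying selection only if the nonsynonymous depletion holds in each.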